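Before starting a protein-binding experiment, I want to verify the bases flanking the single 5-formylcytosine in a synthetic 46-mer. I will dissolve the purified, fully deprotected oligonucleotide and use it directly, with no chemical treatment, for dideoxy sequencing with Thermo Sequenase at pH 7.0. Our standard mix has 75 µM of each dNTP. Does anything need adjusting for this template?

No adjustment is needed. The case for changing the mix arises when 5-formylcytosine has been reacted with malononitrile. Thermo Sequenase inserts A or G opposite the resulting adduct at pH 7.0 and pauses after A, so less dATP and more dGTP give a cleaner ladder.

Your oligonucleotide will never meet malononitrile, which means there is no adduct to cause that pause. Expect the unlabelled 5-formylcytosine to read as C. Run your normal reactions with 75 µM of each dNTP and read the flanking bases as usual.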